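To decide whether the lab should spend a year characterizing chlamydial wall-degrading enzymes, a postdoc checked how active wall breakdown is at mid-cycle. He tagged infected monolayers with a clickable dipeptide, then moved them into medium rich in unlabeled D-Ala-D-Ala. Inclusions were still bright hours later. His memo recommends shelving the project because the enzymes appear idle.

The recommendation is premature. Probe held inside cells can keep relabeling the wall despite the unlabeled competitor, so inclusions stay bright even when breakdown is fast. He should chase in 125 µM MP265, verified to stop labeling, and sample densely through the first hour beside a vehicle control. He should then withdraw the drug and check for signal returning without fresh probe. Rapid fading in intact bacteria, followed by recovery, would reveal breakdown concealed by resupply. Only persistence under the block would support calling the enzymes idle.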